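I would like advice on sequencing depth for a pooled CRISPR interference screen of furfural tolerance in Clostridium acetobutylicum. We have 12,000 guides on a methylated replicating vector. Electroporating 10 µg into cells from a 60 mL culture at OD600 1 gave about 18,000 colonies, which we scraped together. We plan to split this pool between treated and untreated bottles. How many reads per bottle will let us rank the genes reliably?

Rebuild the pool before buying reads. At 1.5 colonies per guide, about a fifth of your guides would be absent even from a perfectly even library, and sequencing cannot restore them. Hundredfold coverage requires 1.2 million independent transformants.

The chief change is to take the culture at OD600 0.2–0.25, growing 320 mL to obtain enough cells. Preparations made this way can be about three orders of magnitude more efficient. Wash twice with ice-cold anaerobic sucrose-phosphate buffer, bring to 1.6 mL and add DMSO to 10%. Pulse 590 µL with at least 10 µg of Φ3T I-methylated library in a chilled 4 mm cuvette (2.0 kV, 25 µF, infinite resistance). Recover in 10 mL of 2×YTG for four hours at 37°C.

This rests on narrow evidence, and outcomes elsewhere have been uneven, so pilot it with empty vector. Plate dilutions and divide colonies by the product of micrograms used and fraction plated. Because cells can divide during recovery, also sequence the starting pool to confirm representation. Then budget several hundred reads per guide per bottle.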